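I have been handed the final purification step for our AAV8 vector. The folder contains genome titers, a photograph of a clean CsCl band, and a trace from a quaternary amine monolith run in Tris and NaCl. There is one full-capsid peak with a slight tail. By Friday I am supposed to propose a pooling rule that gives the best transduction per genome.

My instinct is to cut off the tail, but would that remove anything distinct? Full particles with an externalized VP1 N-terminus have the same genome and density as the rest, so the band tells me nothing about them. Their extra surface negative charge should delay elution, yet in magnesium-free buffer they mostly sit under the main peak. I need to change selectivity first.

I will put 10 mM MgCl₂ in both pH 9.0 running buffers, since I cannot assume 2 mM works for AAV8. Only the feed diluent stays magnesium-free, for low conductivity. Then I will ramp linearly to roughly 250 mM NaCl, keep the main full peak and reject the peak after it. Fractions need prompt neutralization, because days in alkali make normal capsids elute later too.

I should not label the rejected material deamidated, as that difference is slight. I will probe intact particles with an antibody to the VP1-unique region.

The potency benefit is small and weakly established. My proposal will include a transduction comparison over several equal genome inputs.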